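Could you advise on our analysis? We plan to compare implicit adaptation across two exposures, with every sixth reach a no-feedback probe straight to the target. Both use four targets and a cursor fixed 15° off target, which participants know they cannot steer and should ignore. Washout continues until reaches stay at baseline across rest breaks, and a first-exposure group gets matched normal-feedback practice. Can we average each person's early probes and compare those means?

Most reviewers would ask about leftover adaptation, but your washout criterion covers that. What caught my eye was that your probes are assumed to be free of deliberate aiming. A process that is merely suppressed can still contribute, provided there is plenty of it to begin with. With an ordinary rotation, people recall a large aim early in relearning, and some probably carries into the probes, imitating faster implicit learning.

That requires a strategy on the surrounding trials. Your cursor is clamped, so aiming elsewhere gains nothing, and participants intend the same straight reach throughout. They have no strategy to drop when a probe arrives.

Go ahead and average over a predefined early window. Compare exposures with a two-sided test, and read any decrease against your practice-matched group, since washout feedback itself reduces later adaptation.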